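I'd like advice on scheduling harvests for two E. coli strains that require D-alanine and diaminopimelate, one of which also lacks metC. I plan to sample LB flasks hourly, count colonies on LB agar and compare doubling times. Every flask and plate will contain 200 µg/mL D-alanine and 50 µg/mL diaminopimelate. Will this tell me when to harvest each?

Counting on LB alone is standard, and its flaw appears when a precursor is withheld to measure escape. Some such strains then give about tenfold more D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium. You are supplying both precursors throughout and measuring ordinary growth, so that problem doesn't arise.

For independent cultures of each strain, plot the natural log of viable count against time and fit the straight portion. Doubling time is ln 2 divided by the slope. Go ahead with LB and set your harvests from those curves.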